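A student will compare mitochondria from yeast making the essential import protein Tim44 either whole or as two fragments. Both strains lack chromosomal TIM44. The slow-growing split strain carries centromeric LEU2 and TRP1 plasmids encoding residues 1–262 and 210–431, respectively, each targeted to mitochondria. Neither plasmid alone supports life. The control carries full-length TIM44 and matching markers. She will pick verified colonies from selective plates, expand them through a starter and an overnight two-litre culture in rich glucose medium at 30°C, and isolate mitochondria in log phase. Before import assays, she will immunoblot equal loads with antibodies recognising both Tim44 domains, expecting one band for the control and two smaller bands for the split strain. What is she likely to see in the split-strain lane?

The first thing I'd wonder is whether she could lose a plasmid in rich medium. She could, but neither fragment supports life alone, so those cells would stop growing. That seems to guarantee two bands, and the antibodies should recognise both.

But look at the boundaries, 1–262 and 210–431. The fragments share 53 residues, so unless one was recoded, the plasmids share about 160 base pairs of identical coding sequence. That's ample for homologous recombination in yeast. Joining the front of the first construct to the back of the second within that overlap rebuilds full-length TIM44, in frame, with a promoter and targeting sequence.

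Would such a rare event matter? The split strain grows slowly, so a recombinant should have a substantial advantage, and in rich medium it is free to shed any plasmid it no longer needs. From the colony's founding cell to two litres is roughly 35 doublings. If recombinants grew twice as fast, just fifteen doublings of the split cells would enrich them about thirty-thousand-fold. A smaller advantage would give a mixture, but verifying the starting colony doesn't prevent either outcome, and nor does harvesting in log phase. Selective medium would be only partial protection, because recombinants can keep both markers.

So I'd expect a full-length Tim44 band in the split-strain lane, at about the control's position and quite possibly dominant, with the two smaller bands weakened or even absent. The proportions depend on when recombinants arose, and import by those mitochondria couldn't be credited to split Tim44. I'd have her recode the overlap in one plasmid with synonymous changes before growing the large culture, then use the planned blot to confirm that each preparation lacks full-length protein.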